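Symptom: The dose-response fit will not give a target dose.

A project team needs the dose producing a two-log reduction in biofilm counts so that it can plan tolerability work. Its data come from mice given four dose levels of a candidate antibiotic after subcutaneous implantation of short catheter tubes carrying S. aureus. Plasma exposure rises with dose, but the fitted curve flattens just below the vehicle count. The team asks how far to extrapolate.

Likely cause: The plateau may be set by the implant. These tubes are not perfused, and ingrowing tissue and inflammatory cells can seal bacteria away from circulating drug. Those survivors dominate the counts, making the maximum effect look small. Extrapolation could then suggest an excessive dose or eliminate a good candidate.

Remedy: Hold the dose decision and obtain new counts.

1. Halve the tubing longitudinally before colonizing it, exposing all channels.
2. Seat each half with its hollow side down, touching the tissue bed. Do this in every group, and inspect placement at closure and removal.
3. Confirm that a reference antibiotic outperforms vehicle. Also test the candidate on whole and halved tubing, because the gain from opening is poorly quantified.
4. Repeat the dose series on halves. Using one average log10 CFU value per mouse, subtract each dose group's mean from the vehicle mean and refit.

Read off the two-log dose only if the tested range reaches that effect. Label it as a dose for biofilm in contact with tissue, since an enclosed lumen may respond differently.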